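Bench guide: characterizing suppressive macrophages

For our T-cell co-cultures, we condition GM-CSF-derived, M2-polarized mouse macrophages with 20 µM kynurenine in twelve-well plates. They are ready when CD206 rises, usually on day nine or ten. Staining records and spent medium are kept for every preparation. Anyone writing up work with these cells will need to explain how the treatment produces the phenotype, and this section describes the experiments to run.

Such slow responses can develop as cells process what they are fed. Macrophages use kynurenine 3-monooxygenase (KMO), kynureninase and 3-hydroxyanthranilate dioxygenase to make quinolinate, the likely active molecule here. Testing only the familiar kynurenine receptor, AhR, would overlook it. Step 3 decides the matter.

1. Run vehicle beside kynurenine, quinolinate and NAD+, each at 20 µM, and stain on days three, six and ten. Quinolinate should lead kynurenine because it needs no time to be made. NAD+ checks for activity farther downstream and is expected to do nothing.
2. Trace isotope-labeled kynurenine into quinolinate in pellets and medium by mass spectrometry. Adjust harvest days accordingly, since stopping early can miss the effect. Assay any companion cells separately and transfer their medium, because cell types can share a pathway.
3. Repeat the vehicle, kynurenine and quinolinate treatments in the presence and absence of the KMO inhibitor UPF648, verifying that quinolinate production falls. Kynurenine should lose its effect while supplied quinolinate keeps its own. Never omit the quinolinate wells, which distinguish blocked conversion from a general failure to polarize. Kynureninase-deficient cells provide genetic confirmation.
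4. Measure CD8 T-cell division, because CD206 alone does not establish suppression. Begin around 5:1 T cells to macrophages and choose a ratio where untreated macrophages hardly suppress, leaving room to see an increase.
5. Only now examine signaling. The working model is that secreted quinolinate stimulates NMDA receptors, causing Foxo1 phosphorylation and loss, which lifts repression of PPARγ. Receptor agonists should reproduce the effect and add little to quinolinate. Antagonists or receptor knockdown should abolish it.

Call this mechanism proposed until you have checked it. Support comes largely from small mouse-cell experiments, the receptor was assigned chiefly with drugs, and AhR has not been excluded. If your preparation makes no quinolinate, or responds despite confirmed inhibition, investigate kynurenine itself or its other products.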